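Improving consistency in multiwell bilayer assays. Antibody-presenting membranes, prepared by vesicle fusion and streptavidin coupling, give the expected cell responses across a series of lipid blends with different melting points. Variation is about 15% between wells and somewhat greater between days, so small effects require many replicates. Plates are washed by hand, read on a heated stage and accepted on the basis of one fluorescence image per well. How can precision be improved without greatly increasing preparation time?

Standardize the washing first, since variable residual volume changes the streptavidin and antibody concentrations at each addition. A 15% spread is respectable for a cell assay, so expect modest gains. Use an electronic multichannel pipette or an aspirator with a fixed height stop, leaving 50 to 100 µL in a 96-well plate so the membrane never meets air. Add reagents from master mixes with consistent timing.

Temperature is the next candidate, particularly for blends near their melting transitions. Measure it in centre and edge wells, use a lid and equilibrate for about 15 minutes. Form bilayers above the transition of the highest-melting lipid and cool them consistently. Also resuspend the cells between dispensing steps.

To locate the variation, run one plate of a single blend with labelled antibody. If response tracks antibody intensity, work on coupling and washing. Edge patterns suggest temperature or evaporation, while scatter despite uniform coating points to cells or sampling. Routinely acquire four or five automated fields per well, and add a quick FRAP check on one spare well per blend, because brightness does not establish mobility. If a blend a few degrees above its melting range stays noisy, compare its diffusion coefficient after coupling with a fully fluid reference, since bound streptavidin may induce tiny gel domains that still allow full recovery.

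For variation between days, use single-use protein aliquots and consistent cell passage and density. Put every blend and a shared reference on each plate in randomized positions, then analyse with day as a block. Reducing well variation from 15% to 10% would roughly halve the wells needed.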